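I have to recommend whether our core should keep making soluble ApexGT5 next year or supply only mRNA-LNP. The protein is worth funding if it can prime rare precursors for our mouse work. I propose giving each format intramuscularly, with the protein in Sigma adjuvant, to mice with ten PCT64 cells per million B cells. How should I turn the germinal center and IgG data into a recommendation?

A quick verdict from that design would probably cancel a useful reagent. In these mice, muscle delivery suits the mRNA but yields almost no priming by the protein, which works at the same dose intraperitoneally.

Add mice given 200 μL intraperitoneally, prepared by mixing 10 μg of trimer in 100 μL of PBS 1:1 with Sigma adjuvant for at least 25 minutes. Your intramuscular protein arm becomes a route control. Recommend continued production if the added mice show more transferred splenic germinal center cells and epitope-specific IgG than mice given adjuvant alone.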